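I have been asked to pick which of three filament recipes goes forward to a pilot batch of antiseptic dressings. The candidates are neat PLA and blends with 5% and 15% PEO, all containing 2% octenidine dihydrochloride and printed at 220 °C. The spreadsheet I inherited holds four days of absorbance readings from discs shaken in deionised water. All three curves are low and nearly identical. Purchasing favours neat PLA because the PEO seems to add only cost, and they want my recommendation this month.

I can't rank the recipes from these curves. Printing this hot can leave octenidine poorly soluble in water without destroying its activity. If the water accepts only a trace, every recipe will look alike, even if one could release nearly everything and another very little. I need a medium with room for the processed drug.

1. I'll give some powder the full heat history, meaning the extrusion conditions followed by five minutes at 220 °C.
2. I'll dissolve 20 g Tween 20 in 980 g water and measure that powder's solubility in it at 37 °C. The whole comparison rests on this number.
3. I'll assay each recipe's drug content and give each weighed disc 20 mL, or more if needed to satisfy volume ≥ 3 × drug load / heated-drug solubility.
4. I'll set up matching vessels of water and simulated wound fluid, because surfactant probably flatters what a wound would receive.
5. With everything at 37 °C and 100 rpm, I'll swap 1 mL for warm medium at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours.
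6. I'll read at 280 nm against standards in each medium and drug-free disc blanks, since the media can absorb there.
7. I'll calculate fraction released as (CₙV + vΣCᵢ)/M, using current concentration Cₙ, vessel volume V, sample volume v, earlier concentrations Cᵢ and measured content M.
8. I'll extract the used discs to account for the remainder.

A recipe that is low in water but high in Tween was limited by the medium. One that stays low in both, with recoverable drug inside, is holding on to it.

Support for this is limited, and Tween may also work by wetting the polymer, so I'll compare heated and unheated powder in water too. Purchasing will get a recommendation based on the Tween and wound-fluid curves together.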